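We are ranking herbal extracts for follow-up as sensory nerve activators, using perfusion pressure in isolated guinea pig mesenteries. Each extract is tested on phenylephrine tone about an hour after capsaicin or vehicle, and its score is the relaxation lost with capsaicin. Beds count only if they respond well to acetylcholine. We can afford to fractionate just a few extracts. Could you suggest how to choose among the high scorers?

Rescore them first, because an extract that simply stimulates endothelial nitric oxide (NO) could top your ranking. Through released calcitonin gene-related peptide (CGRP), capsaicin can remove nearly all stimulated NO within an hour, while replacement prostanoids let beds pass your acetylcholine criterion. That evidence is from male rats in one laboratory, so establish whether guinea pigs behave similarly.

1. Reserve beds for testing before and an hour after capsaicin or vehicle. Maintain 10 µM indomethacin, starting 15 minutes ahead, contract with 70 mM KCl exchanged for sodium, and deliver 100 nM acetylcholine for one minute. This exposes the NO component.

2. Follow with two minutes of 300 nM SNAP, an NO donor. Normal donor relaxation with weakened acetylcholine relaxation locates the fault in the endothelium. Keep and report those beds.

3. Recalculate vehicle minus capsaicin relaxation at matched phenylephrine tone, with indomethacin and 100 µM nitro-L-arginine (45 minutes or more).

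Prioritize extracts whose scores persist and whose effects 300 nM CGRP(8–37) reduces without capsaicin. Label those whose scores vanish as unresolved, since nerves might act through NO.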